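A physiologist would naturally expect a pressure gradient that slows contractions in a short piece of rat lymph vessel to slow a longer piece too. Usually it does not, probably because greater resistance leaves too little flow along the wall. Yet long pieces can respond when supplied with arginine, which boosts their nitric oxide signal.

A yeast geneticist may similarly trust a blot because normal Chk1 kinase shows a clear band shift when phosphorylated. A weakly phosphorylated mutant can show none, although enrichment and a phospho-specific antibody reveal the modification. In each case, a test adequate for the strong example misses the weak one.

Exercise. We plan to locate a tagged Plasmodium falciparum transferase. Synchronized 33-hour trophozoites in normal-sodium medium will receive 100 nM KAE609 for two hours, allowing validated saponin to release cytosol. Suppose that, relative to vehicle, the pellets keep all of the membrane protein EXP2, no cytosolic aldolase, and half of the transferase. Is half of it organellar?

Solution. The inference treats success with a reference as proof that the test is strong enough for everything. Where thresholds differ, a partial response gets mistaken for the limit of what can respond.

Aldolase matches the short vessel and normal Chk1, while the transferase may match their weaker counterparts. One half could therefore be an overestimate, and the enzyme might be wholly cytosolic. Sharper detection, the remedy in yeast, cannot help, because any shortfall here lies in release.

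Cytosolic proteins leak unequally, for unknown reasons, and one that partly remains at 100 nM can vanish at 1 µM while mitochondrial and apicoplast signals persist. Run vehicle, 100 nM and 1 µM for two hours, then add 0.05% saponin. Divide the transferase/EXP2 ratio at 1 µM by the vehicle ratio. If retention is still dropping between doses, seek a plateau before quoting any fraction.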